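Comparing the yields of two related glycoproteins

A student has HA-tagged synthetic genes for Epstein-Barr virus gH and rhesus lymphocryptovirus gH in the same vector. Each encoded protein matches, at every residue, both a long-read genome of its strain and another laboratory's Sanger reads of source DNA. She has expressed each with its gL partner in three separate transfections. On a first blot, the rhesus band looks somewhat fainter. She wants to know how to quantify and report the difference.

A synthetic gene is only as accurate as the sequence from which it was designed. This matters when the design rests on a single unconfirmed record. The original RefSeq rhesus lymphocryptovirus gH, for example, has a probable assembly error near residue 614 that keeps the frame open, removes a cysteine and severely reduces expression. Neither high overall identity nor checking a plasmid against its design exposes such a fault.

Here, however, both proteins agree at every position with two independent determinations. A copied reference error is not the explanation, and the student can proceed to an ordinary quantitative blot with the constructs she has.

1. Harvest and lyse all cultures in the same way, keeping the three transfections separate so that they serve as replicates.
2. Measure total protein in each lysate with an assay compatible with the lysis buffer.
3. Load equal total protein from both species on the same gel. Include a twofold dilution series to find the range in which signal is proportional to loading.
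4. After transfer, stain and image the membrane for total protein. Probe for HA, since an antibody against gH itself might bind the two species differently.
5. Take an unsaturated image, subtract background, and divide each gH signal by the total protein signal in its lane.
6. Divide the normalised rhesus value by the normalised EBV value for each replicate. Report all three ratios, with their geometric mean and spread.

If the ratios scatter around one, the first blot has not established a difference. If the rhesus value is consistently lower, she should check transfection efficiency, gL expression and loss of gH into the insoluble pellet. When those are comparable, she can report that the rhesus construct yields less protein under these conditions. Correctly sequenced homologues need not express equally, and there is no reason to reorder either gene.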